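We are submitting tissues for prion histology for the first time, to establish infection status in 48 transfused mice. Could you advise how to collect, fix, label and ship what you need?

Please send half the brain, half the spleen and the spinal cord from each mouse, plus age-matched uninfected controls and a known positive if available. We'd use H&E and PrP immunohistochemistry. After transfusion of vCJD or BSE blood, deposits can be confined to the cord, even in healthy-looking survivors, so we need it before calling a mouse negative. Tell us the prion strain and mouse line before collecting, as these determine containment and antibody choice.

Collect promptly after death, controls first, with fresh disposable instruments for each animal. Split the brain sagittally, keeping the cerebellum and brainstem attached. Take cervical, thoracic and lumbar cord with dorsal roots for fixing. Freeze the remaining halves and short intervening pieces of cord separately at minus 80°C so that equivocal results can be checked by blot or bioassay.

Fix in at least ten volumes of 10% neutral buffered formalin for two to five days, one pot per mouse. Avoid holding brain or cord in 70% ethanol, which can create vacuoles. Formalin does not inactivate prions, so agree with us who will do the formic acid treatment, usually one hour in at least 96%, and record it.

Label pots with solvent-resistant IDs and cassettes in pencil. Include a spreadsheet giving ID, tissues, transfusion and death dates, neurological signs such as limb or tail weakness, fixation time and any animals found dead. Keep treatment groups separate so that we read blind.

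Ship at ambient temperature early in the week, in leakproof triple packaging with absorbent. Have your biosafety officer confirm the transport classification, usually UN3373. Sending two or three controls first lets us catch problems before you commit all 48.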